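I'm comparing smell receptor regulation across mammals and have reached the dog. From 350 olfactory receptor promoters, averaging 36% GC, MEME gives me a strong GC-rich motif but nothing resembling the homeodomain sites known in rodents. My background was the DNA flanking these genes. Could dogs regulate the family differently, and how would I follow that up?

Rerun the identical search with all dog promoters as the background, and pool its motifs with those you have. Homeodomain sites are AT-rich, so your flanking DNA makes them look expected. Their absence from this output says little about dogs.

Use promoters cleared of recent duplicates, trying 200 bases before 500. Include Weeder results, and scan directly with known homeodomain matrices as well as your candidates.

The new background may also promote compositional artifacts, so ask three questions, correcting for the number of motifs. Are sites enriched? Take p as the fraction of 10,000 dinucleotide-preserving shuffles that reach the real count. Do they favor the start site? Test k nearby hits against m in the next equal window upstream, using a one-sided binomial with k + m trials and probability 0.5. Are they conserved? Compare their scores with other promoter bases by a one-sided rank-sum test.

Plot positions even for failures, since broad windows can conceal narrow peaks. Remain cautious about a species difference, because degenerate sites can escape every search.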